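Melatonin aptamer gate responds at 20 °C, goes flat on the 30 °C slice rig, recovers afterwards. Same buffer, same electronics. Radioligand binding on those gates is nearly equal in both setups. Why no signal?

Most likely the aptamer still binds at 30 °C but no longer switches. Warming can fray a marginal stem or shift the unbound fold towards the bound shape, so binding barely changes the charge or capacitance at the gate. Radioligand counts report only occupancy.

Step one gate from 20 through 25, 30 and 35 to 37 °C and back, recording transfer curves and signed melatonin responses against each temperature's blank. The signal may return inverted above the flat region. If transconductance falls, reset the bias. If it holds while the response fades, compare CD with and without melatonin at 20 and 30 °C. If the gate works warm off the rig, check the rig's reference, grounding and flow.

For lost switching, record cooler or warmer, wherever the response is strong and the slices allow. If you need 30 °C, try stems lengthened or shortened by one to three base pairs, screened there, since too much stability also kills the signal. Failing that, use a displaceable complementary strand. Calibrate size and sign at the recording temperature.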